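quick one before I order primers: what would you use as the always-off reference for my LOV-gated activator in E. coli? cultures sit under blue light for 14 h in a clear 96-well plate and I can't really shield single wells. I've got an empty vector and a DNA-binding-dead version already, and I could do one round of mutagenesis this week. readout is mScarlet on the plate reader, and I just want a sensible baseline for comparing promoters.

Use the DNA-binding-dead version you already have, and skip the mutagenesis. It should stay off whatever the LOV domain does, and it carries much the same expression burden as the working activator.

The usual dark mutant, with the photoactive cysteine changed to alanine (C450A in AsLOV2), is a risky baseline here. It can't form the normal adduct, but its flavin can still be photoreduced, which can switch some LOV proteins on. Over 14 hours, even weak activation could accumulate as mScarlet.

I'd set up the comparison like this:

1. Pair each reporter promoter with both the working and the binding-dead activator, since basal transcription differs between promoters. Run three independent colonies of each.
2. Include the empty vector with each reporter on the first run. If it matches the binding-dead version, you can drop it afterwards. A higher binding-dead signal suggests residual binding, while a lower one suggests burden. In either case, keep both and use the empty vector for basal promoter activity.
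3. Add cells without mScarlet for autofluorescence, plus medium blanks. Subtract the blanks, divide fluorescence by OD, then subtract the autofluorescence per OD. Measure OD at 700 nm if you can, because red fluorescent proteins absorb near 600 nm.
4. Put a duplicate plate, wrapped in foil, in the same incubator, with the same lid or seal. This gives you the working activator's dark leak, which the binding-dead version can't show, without shielding single wells.
5. Include a constitutive mScarlet strain on both plates to reveal any bleaching or growth effect of the light.

Report the lit signal, the dark signal and the binding-dead baseline for each promoter, because fold changes alone get noisy when the denominator is near background. Fill the outer wells with medium to limit evaporation, and scatter replicates across the plate to average out uneven lighting. If you're ordering primers anyway, spend them on any missing promoter and binding-dead pairings.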